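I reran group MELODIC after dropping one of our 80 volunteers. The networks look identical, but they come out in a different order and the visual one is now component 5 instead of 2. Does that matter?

No, that's expected. ICA components have no intrinsic order. MELODIC sorts them by explained variance, and components explaining similar amounts easily swap places when the data change slightly. Its random initialisation can shuffle them even with the same input. Moving from 2 to 5 says nothing important about the visual network or the volunteer you dropped.

The only thing to watch is anything that refers to components by number, such as scripts, labels, lists of noise components and node selections in FSLNets. Update those, and rerun dual regression and later steps from the new melodic_IC file in a fresh directory so that old and new outputs can't mix. Remember that FSL's volume indices and dual regression filenames start at zero, so component 5 in the MELODIC report is dr_stage2_ic0004.

To get the mapping quickly, run fslcc with the --noabs option on the old and new melodic_IC files, setting the threshold to -1 so you see every pair, and match each component by its largest absolute correlation. The main networks should have clear partners, typically above 0.9. A strong negative match is just a sign flip, which is also harmless as long as you use the maps and time courses from the same run.

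Save that mapping with the network names and carry on with the 79-person decomposition.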